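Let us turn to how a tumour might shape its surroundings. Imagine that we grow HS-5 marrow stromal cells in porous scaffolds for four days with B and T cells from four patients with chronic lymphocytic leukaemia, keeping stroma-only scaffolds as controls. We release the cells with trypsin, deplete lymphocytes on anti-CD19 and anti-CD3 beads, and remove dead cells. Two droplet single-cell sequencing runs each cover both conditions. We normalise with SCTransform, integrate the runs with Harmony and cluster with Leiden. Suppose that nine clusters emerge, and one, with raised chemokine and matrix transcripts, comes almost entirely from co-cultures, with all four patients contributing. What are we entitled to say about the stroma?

We first ask whether the cluster could have been made by our procedure. Both conditions appear in each sequencing run, so a difference between runs cannot readily explain a cluster confined to co-cultures. Harmony is there to align the runs, and excessive correction would tend to blur such a difference. Contributions from all four patients also tell us that one unusual donor is not responsible.

The possibility that most deserves thought is lymphocyte carry-over. Bead depletion is never complete, and only co-cultures contain lymphocytes, so survivors could form a cluster of their own or share droplets with stromal cells. But surviving lymphocytes would be recognisable by transcripts such as PTPRC, CD79A or CD3D, and would not be rich in matrix transcripts. A doublet would carry an ordinary stromal profile with a little RNA added from a much smaller cell. That might contribute some chemokine reads, but it would not raise matrix expression above that of other stromal cells. The pattern we see points to a change in the stroma itself.

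HS-5 is a single cell line, and both conditions began with the same population, so we read the cluster as a state that these cells can occupy. The total of nine depends on the resolution chosen for Leiden and does not imply nine cell types. What matters is that one expression programme is common enough to form a cluster with the patients' cells and is nearly absent without them.

We are entitled to say that four days with B and T cells from patients with chronic lymphocytic leukaemia shifts a subset of HS-5 cells into a distinct transcriptional state, with raised chemokine and matrix expression. The effect recurs across all four patients, and suggests that this lymphocyte mixture prompts stroma towards inflammatory signalling and matrix remodelling.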